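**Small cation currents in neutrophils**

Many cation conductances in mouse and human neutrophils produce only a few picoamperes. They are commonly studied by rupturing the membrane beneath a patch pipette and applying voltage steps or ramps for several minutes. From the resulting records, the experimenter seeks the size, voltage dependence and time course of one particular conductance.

Such measurements generally require either an anion channel blocker or perforated-patch access. A mildly hypertonic, chloride-free bath is insufficient protection, because dialysis itself opens the anion channels normally associated with swelling, and substitutes as large as gluconate permeate them. Outward currents are then overestimated.

Amphotericin perforation leaves these channels essentially silent, at the cost of pipette delivery of chelators and messengers and with some risk of spontaneous oxidase activity. For ruptured patches, maintain 100 µM NPPB in the bath, having verified, preferably in perforated cells, that the conductance under study tolerates it. Use gluconate as the main anion on both sides, and keep internal ionic strength close to 150 mM. Proton current is controlled with 100 µM free Zn²⁺, with zinc and calcium totals raised to offset binding.

The residual anion current has not been well quantified and may be trivial beside a large signal. Assess it in full-length pilot recordings by returning chloride to the bath, at fixed free divalent concentrations and with junction potentials corrected. An increase in outward current indicates that suppression is incomplete.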